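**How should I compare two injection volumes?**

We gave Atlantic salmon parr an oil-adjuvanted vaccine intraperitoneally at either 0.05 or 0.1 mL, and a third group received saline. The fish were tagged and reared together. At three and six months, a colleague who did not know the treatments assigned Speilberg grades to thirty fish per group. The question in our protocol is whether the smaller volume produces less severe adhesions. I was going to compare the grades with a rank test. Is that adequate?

**Best answer**

Yes, that is the right analysis. The time to worry about this scale is when someone uses a low grade to declare a vaccine free of side effects, particularly an oil-free one in rainbow trout. Those fish can become pigmented without forming adhesions, while the scale registers pigment only in its top two grades. It also says nothing about fluid or microscopic lesions.

Your protocol, however, asks about adhesion severity. The scale was developed to grade that very thing in salmon, so there is no gap between what you measured and what you want to claim. Go ahead as follows.

1. Match each grade to its tag, treatment and sampling date, and confirm that the same 0–6 definitions were applied on both occasions.
2. Look at the saline fish first. They show how much adhesion to expect from handling and injection without vaccine.
3. Plot how many fish fall in each grade, and give the median and interquartile range for each group. The grades are ordered categories, so a mean alone describes them poorly.
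4. Run a Kruskal–Wallis test across the three groups at three months, and another at six months. Use the correction for ties. Keep the dates apart, because adhesions can change over time.
5. Where the groups differ, follow with Dunn's test, adjusted for multiple comparisons. The contrast between 0.05 and 0.1 mL answers your question.
6. Report the number with adhesions out of the number examined, together with the size and direction of the difference. A nonsignificant result would not prove that the volumes are equivalent.

If the lower volume has clearly lower grades, write that it produced less severe adhesions at that sampling under your rearing conditions. Your existing data can support that conclusion without another scale or any histology.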